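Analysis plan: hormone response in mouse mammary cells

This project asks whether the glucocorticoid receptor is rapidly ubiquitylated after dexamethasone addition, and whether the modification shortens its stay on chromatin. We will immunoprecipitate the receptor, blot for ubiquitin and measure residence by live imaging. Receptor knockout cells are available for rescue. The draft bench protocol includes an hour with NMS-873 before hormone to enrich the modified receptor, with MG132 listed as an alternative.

The primary experiment will omit both inhibitors. Either pretreatment can strongly suppress induced ubiquitylation, probably by locking ubiquitin into existing conjugates before the stimulus. This can outweigh any enrichment, leaving more receptor on chromatin with less ubiquitin attached. The evidence concerns UV responses in human cells, depletion is inferred, and laboratories disagree, so the effect must be checked in this system.

1. Find the peak. Collect drug-free cells at several early times, such as 5, 15, 30 and 60 minutes after hormone. Use denaturing lysis and nuclease digestion to recover DNA-bound receptor.
2. Test drug timing separately. At the peak, compare vehicle, pretreatment, and inhibitor added with or just after hormone. Late addition is unproven and will be adopted only if it outperforms vehicle.
3. Include a hormone-free sample for every treatment. Calculate R as ubiquitin signal divided by recovered receptor signal, and report each R divided by the R of hormone-free vehicle.
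4. Assess the ubiquitin supply. Examine a second induced substrate, such as XPC in UV-exposed sister cultures, and ideally measure free ubiquitin. A fall in both after pretreatment will support general depletion.
5. Test function genetically. Develop a ubiquitylation-deficient receptor and express it in knockout cells alongside a matched wild-type rescue. Confirm loss of modification and preserved hormone binding, nuclear entry and partner binding. Longer residence of the mutant will then support a role for ubiquitin in release.
6. Add the inhibitor to mutant cells. Further changes will point to drug effects beyond receptor ubiquitylation. The knockout alone cannot make this distinction, because it also loses every event that requires the receptor.

Chromatin retention will be reported as its own outcome and will never stand in for a measurement of ubiquitylation.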